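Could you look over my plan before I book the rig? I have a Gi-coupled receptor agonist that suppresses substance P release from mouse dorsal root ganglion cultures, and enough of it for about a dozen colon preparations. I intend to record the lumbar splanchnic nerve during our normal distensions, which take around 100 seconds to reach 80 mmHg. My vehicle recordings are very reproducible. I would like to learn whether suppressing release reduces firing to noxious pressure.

Change the distension before using your supply. Your normal ramp recruits no measurable substance P contribution, so an effective agonist could appear useless.

Set the pump to 1 mL/h and record two baseline ramps to 40 mmHg. Apply agonist or vehicle to separate colons, then inflate once to 120 mmHg over approximately 10 minutes. Compare evoked firing as a percentage of the second baseline's peak increase. Expect around a third of the response to be peptide-dependent. The evidence is still sparse, so first verify that 10 µM aprepitant lowers this response in your hands.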